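At 18 °C, cells bearing intact CCR5 receptor can be held just short of fusing. A truncated receptor, rescued by a soluble peptide, engages poorly there and needs about 27 °C. Borrowing the first temperature understates what it can do.

Some fungal enzymes cleave a test ester faster with glutathione, while others fall silent, probably through competition. Adding it to every well hides working enzymes. Each procedure mistakes an unsuitable condition for a poor candidate.

**Exercise**

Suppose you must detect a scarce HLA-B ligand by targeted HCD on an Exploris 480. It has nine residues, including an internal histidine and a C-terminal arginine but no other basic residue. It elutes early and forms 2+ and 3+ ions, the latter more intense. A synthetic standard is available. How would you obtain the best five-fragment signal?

**Solution**

Two forms of one molecule need not share a working range, and judging them alike shortchanges one. The charge states match the two receptors, or the two enzyme groups, and collision energy matches temperature or glutathione. At the default NCE of 30, you might wrongly abandon the 3+ ion.

Count Arg, Lys and His, leaving out the N-terminal amine. Three charges exceed two residues, and the leftover proton probably makes cleavage easy. Expect about 26 to 30 for 2+, but guess the mid-teens for 3+. Don't revise upward for five fragments, because the fifth can itself peak there.

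Then infuse the standard and test both ions from 4 to 42 in steps of 2. Among fragments at least three residues long, maximize the fifth-ranked intensity, and confirm the dominant charge by LC-MS.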